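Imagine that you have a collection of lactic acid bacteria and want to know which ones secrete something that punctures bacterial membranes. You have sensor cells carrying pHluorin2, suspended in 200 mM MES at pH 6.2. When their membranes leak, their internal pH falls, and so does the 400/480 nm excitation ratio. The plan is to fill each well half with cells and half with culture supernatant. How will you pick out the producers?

Think about what else you are pipetting. These cultures turn sugar into lactic acid, often finishing around pH 4 to 4.5. You might expect so much MES to take care of that. Yet with a Listeria innocua sensor and supernatant from one nisin-producing Lactococcus lactis strain, the fluorescence can fade and both peaks can vanish. And your reader hands you a ratio anyway! Perhaps acid and lactate do it together, or perhaps pores let acid in to quench the protein, an idea still awaiting a test.

Either way, the cure in that system is the same, so write this down. Take the supernatant to pH 6.2 with one molar sodium hydroxide, and only then add your cells. The peaks stay, and you can read the damage. For a big screen, people find it workable to land between 5.5 and 6.5, then confirm hits with fresh supernatant at 6.2.

Next, incubate for thirty minutes, with medium and permeabilized controls, and collect emission at 520 nanometers, exciting at 400, 440 and 480. Believe the ratio only when 440 sits below the average of the other two. That catches a collapsed spectrum, though we can't yet say it improves your hit list. When a sample fails, test it again at 6.2, because you may be holding a real producer.

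What if you have a different sensor or acid and hope to skip the titration? Divide your most acidic producer and non-producer samples in two. Neutralize one portion and add an equal amount of water to the other, matching the volume of base. Run the same incubation and controls, then scan excitation and take the pH of the wells. If the controls misbehave or the neutralized portions collapse, sort out your assay. If the raw portions show both peaks and match in ratio and pH, you can use raw samples up to that acid load. In every other case, neutralize them all.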